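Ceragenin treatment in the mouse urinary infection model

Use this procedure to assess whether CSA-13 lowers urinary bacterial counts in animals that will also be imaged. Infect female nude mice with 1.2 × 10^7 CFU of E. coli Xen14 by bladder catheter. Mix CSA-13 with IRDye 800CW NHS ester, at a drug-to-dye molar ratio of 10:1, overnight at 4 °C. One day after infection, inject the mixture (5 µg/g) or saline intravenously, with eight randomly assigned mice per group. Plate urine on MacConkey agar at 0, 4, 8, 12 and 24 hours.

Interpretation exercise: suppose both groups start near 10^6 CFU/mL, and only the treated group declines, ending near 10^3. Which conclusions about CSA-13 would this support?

The result would support the conclusion that intravenous CSA-13 lowers urinary E. coli counts in this model, by about three logs (99.9%) within 24 hours of a single dose.

The groups were randomly assigned, began with similar counts and were sampled on the same schedule. Because counts in the saline group did not fall, spontaneous clearance, injection and repeated urine collection do not explain the decline. Urine counts are variable, but a thousandfold difference seen across eight mice per group is well beyond ordinary plating error or changes in urine concentration.

The treated mice received a labelling mixture, so it is reasonable to ask whether the effect belongs to CSA-13 itself. The NHS ester reacts with amines, which supply the positive charge that the drug uses to bind bacterial membranes, and a labelled molecule may well behave differently. However, with one dye molecule per ten drug molecules, at least 90% of the CSA-13 remains unmodified even if coupling is complete. For the attribution to be wrong, the small labelled fraction or the leftover hydrolysed dye would have to account for the killing. The free dye is a water-soluble, anionic fluorophore with no expected antibacterial action at this dose, and attaching it should, if anything, weaken the drug. The decline can therefore be credited to CSA-13.

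Report log10 CFU/mL for each mouse over time, and compare the groups with an analysis that accounts for repeated measurements. The endpoint is bacterial burden in urine over one day, and about 10^3 CFU/mL remain, so describe the outcome as a marked reduction in bacteriuria rather than a cure.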